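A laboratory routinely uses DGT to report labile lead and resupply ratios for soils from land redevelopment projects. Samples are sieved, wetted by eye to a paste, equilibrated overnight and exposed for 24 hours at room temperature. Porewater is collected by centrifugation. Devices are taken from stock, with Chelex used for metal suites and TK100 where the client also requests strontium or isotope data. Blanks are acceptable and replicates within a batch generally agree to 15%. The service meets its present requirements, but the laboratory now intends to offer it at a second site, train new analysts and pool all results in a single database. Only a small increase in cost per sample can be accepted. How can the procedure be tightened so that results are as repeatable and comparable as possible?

First, use Chelex for all labile Pb and resupply ratios, adding TK100 only for strontium or isotope orders. TK100 can inflate Pb severalfold despite good replicates, probably because its released protons free sorbed Pb. The excess depends on the soil, so no fixed correction works.

Next, replace wetting by eye, probably the largest source of variation between analysts. Measure each soil's water holding capacity, wet by weight to a fixed fraction, such as 100%, and equilibrate for 24 hours.

Deploy in an incubator at 20 ± 1 °C, recording actual times. Take porewater from the same paste, with fixed centrifugation and filtration settings.

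Include one homogenised control soil in every batch at both sites, chart its results and use it to qualify analysts. Exchange split samples before launch.

Treat Chelex and TK100 as separate methods, each with its own elution factor. Use one locked calculation template, storing raw masses, resin, lot, gel thickness, moisture and temperature. Flag older results as obtained under the previous procedure, and TK100 labile Pb and resupply ratios as upper bounds.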